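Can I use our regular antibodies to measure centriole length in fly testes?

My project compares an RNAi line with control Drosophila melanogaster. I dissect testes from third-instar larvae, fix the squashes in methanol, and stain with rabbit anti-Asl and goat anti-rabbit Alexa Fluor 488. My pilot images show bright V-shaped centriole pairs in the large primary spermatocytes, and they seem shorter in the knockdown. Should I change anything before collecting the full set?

Best answer: Keep your reagents. Goat and donkey IgG secondaries do cause trouble in mature fly sperm, where most label the base of the nucleus without a primary, and that calls for VHH or chicken IgY detection. But you are imaging spermatocytes in larval testes, which contain no mature sperm. That problem gives you no reason to abandon an ordinary goat secondary.

Carry on with a standard workflow:

1. Raise both genotypes at the same temperature, and dissect larvae of the same stage in PBS.
2. Squash and fix the testes as in your pilot, handling knockdown and control side by side. Keep the pressure as consistent as you can.
3. Rehydrate, block with BSA, and apply anti-Asl at your established dilution. Wash off unbound primary.
4. Apply the goat conjugate in the dark for your usual time. Wash three times, five minutes each, in PBS with 0.1% Triton X-100, then rinse in PBS. Stain the DNA and mount.
5. Include the routine slide without primary, and view its spermatocytes at the experimental settings. They are the right background control because they are the cells you are measuring.
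6. Collect z-stacks with the same settings for both genotypes. Avoid saturation, which makes bright objects look larger.
7. Compare cells at the same stage, since centrioles lengthen as spermatocytes develop. Measure in three dimensions or select centrioles lying flat, and define the ends by one fixed rule, such as half-maximal intensity. Hide the genotype labels while you measure.
8. Average the lengths within each larva, treat larvae as your replicates, and repeat with independent crosses.

Stage matching deserves the most care, because younger cells in one group would mimic a shortening. If the difference holds and the control slide is clear, you can report that the Asl-labeled centrioles are shorter. A second, independent RNAi line would help tie the effect to your gene.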